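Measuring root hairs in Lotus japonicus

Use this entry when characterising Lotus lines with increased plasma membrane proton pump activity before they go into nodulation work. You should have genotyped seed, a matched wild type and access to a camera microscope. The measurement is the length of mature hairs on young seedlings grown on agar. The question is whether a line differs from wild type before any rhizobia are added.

1. Plan to grow every line at two buffer strengths. This matters most, because vigorous proton export can acidify agar containing the standard 0.5 g/L MES enough to shorten hairs. Standard plates alone can therefore rank the genotypes backwards.
2. Prepare 10 mM MES medium. Combine 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES, allowing for any in the premix. Titrate to pH 5.7 with KOH, make up to one litre, add 8 g agar and autoclave. Make a companion batch with 0.5 g/L MES for comparison.
3. Consider matching potassium between batches. The stronger one needs extra KOH, and high potassium can itself affect activated lines.
4. Include wild type on plates ranging from pH 5.7 to 5.0. The evidence for this approach is narrow and comes from Arabidopsis, so you need to see how Lotus responds to acidity.
5. Photograph all seedlings at the same age and measure several hundred hairs per group. Count seedlings or plates as replicates, since hairs sharing a root are not independent.
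6. Where practical, watch about ten hairs per genotype until they finish, initially allowing eight to ten hours. Final length cannot distinguish speed from duration.
7. Subtract wild-type length from each line's length on each medium, and test the genotype-by-buffer interaction. A deficit erased or reversed by strong buffer suggests that acidified agar caused it.
8. Transfer spare seedlings to 0.006% bromocresol purple plates at pH 6.5, which go yellow near pH 5.2. Keep these weakly buffered, because here you want to see the acid.
9. Increase MES if the 10 mM plates still acidify, confirming that wild type grows normally. The best concentration is unknown.
10. Report both media without inferring wall loosening, because pH can also change nutrient uptake.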